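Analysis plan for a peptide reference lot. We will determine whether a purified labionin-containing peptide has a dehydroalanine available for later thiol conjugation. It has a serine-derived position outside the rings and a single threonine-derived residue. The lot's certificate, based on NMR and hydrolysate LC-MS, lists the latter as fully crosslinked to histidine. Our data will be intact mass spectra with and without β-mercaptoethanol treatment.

We will interpret thiol addition in the conventional way, as evidence of dehydroalanine. That assignment would be unsafe if free dehydrobutyrine could be present, because in at least one scaffold it reacts under mild conditions inside a correctly formed labionin ring. Here, the only residue that could supply it is already consumed in the histidine crosslink, which blocks addition. The crosslink leaves the mass unchanged, but the certificate rests on methods that can establish it and covers the very lot being tested. No further work is needed to exclude dehydrobutyrine.

Reactions will contain 10 µM peptide, 10 mM β-mercaptoethanol and 20 mM Tris-HCl at pH 8.0. They will be held at 37 °C and sampled after one hour and five hours, together with a blank lacking thiol. We will search each spectrum for a species 78.01 Da above the parent.

If that species appears only in the treated sample, we will record an accessible dehydroalanine and release the lot for conjugation trials.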